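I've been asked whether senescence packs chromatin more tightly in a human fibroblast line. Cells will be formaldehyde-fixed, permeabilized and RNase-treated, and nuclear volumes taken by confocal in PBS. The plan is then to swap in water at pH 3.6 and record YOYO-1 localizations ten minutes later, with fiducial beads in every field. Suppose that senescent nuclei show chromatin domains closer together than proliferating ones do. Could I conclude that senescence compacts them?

Stage drift is the usual worry with such short distances, but the beads will let me correct it. I'm less easy about replacing the specimen's surroundings all at once just before measuring it. A fixed object can still change shape when its solution changes, and then its measurements partly describe its response to handling. Two kinds of specimen needn't respond equally.

For this swap, the response is known, though unexplained. I'd have guessed that salt-free water would swell nuclei, yet fixed human nuclei lose around 40% of their volume within ten minutes, and neighboring foci draw some 50 nm closer. Both my groups would probably read too compact. If senescent nuclei happened to contract more, I would credit senescence with a difference made on the microscope. A common correction won't help, since the figure rests on one cell line and rescaling may not restore fine structure.

So I couldn't draw that conclusion, and I'll change the acid step. Reaching a similar pH over hours distorts far less and improves the localizations. I'll seal stained cells in freshly made PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, then wait three to five hours while a parallel dish tells me when the pH nears 3.7. For each group separately, I'll use a second-color label to compare volumes of the same nuclei before and after, and check that any remaining change is small and similar in both.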